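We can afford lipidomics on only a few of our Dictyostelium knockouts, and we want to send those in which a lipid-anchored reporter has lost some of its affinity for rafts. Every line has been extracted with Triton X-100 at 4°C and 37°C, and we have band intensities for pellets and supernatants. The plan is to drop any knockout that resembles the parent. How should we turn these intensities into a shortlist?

Each pair of bands arises because detergent divides the reporter between pellet, P, and supernatant, S. The retained fraction, f = P/(P + S), falls from nearly one to nearly zero as temperature rises. Weaker association moves that fall to lower temperatures.

Your shortlist depends on the gap, D = f(parent) − f(knockout). At 4°C, both terms can approach one, so D ≈ 0. At 37°C, both approach zero, so again D ≈ 0. You could therefore discard the very lines you want. D becomes large where the parent still holds its reporter but a weakened line has let go.

It follows that you should also extract where the parent just begins losing reporter. Locate that point with a temperature series centered on 20°C, a value with little evidence behind it. Then give every line 10 minutes in 1% Triton at that fixed temperature, and blot equal shares of both fractions. Compare background-subtracted P/S with the parent's by Welch's t-test, using three or more biological replicates. Shortlist lines with reduced ratios, remembering that altered acylation or anchoring proteins could also explain them.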